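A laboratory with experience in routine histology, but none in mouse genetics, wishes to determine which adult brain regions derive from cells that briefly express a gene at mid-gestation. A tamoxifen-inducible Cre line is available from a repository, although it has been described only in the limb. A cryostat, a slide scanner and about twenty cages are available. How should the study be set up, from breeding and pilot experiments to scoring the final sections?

I would cross the driver to the Ai14 tdTomato reporter and prove that it works in brain before scaling up, since a line described in limb may not reproduce neural expression.

1. Obtain animal approval and enlist a mouse colleague for plug checks and genotyping. Allow nine to twelve months, longer with cryorecovery.
2. Mate heterozygous CreER males to homozygous reporter females, counting noon on plug day as E0.5. Reserve about eight cages for breeding.
3. Pilot single gavages of 25, 50 and 100 mg/kg tamoxifen in corn oil, with two dams each and oil controls. Labeling occurs mostly 6 to 36 hours later.
4. Collect embryos after 48 hours and compare labeling with in situ hybridization spanning that window. Limb is your positive control. If only limb labels, find another driver.
5. Raise at least three litters at the lowest effective dose, plus oil controls to measure adult leak. Tamoxifen impairs delivery, so add progesterone at half the tamoxifen dose and have foster mothers ready for caesareans at E19.
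6. Perfuse six Cre-positive adults of both sexes with 4% paraformaldehyde, cryoprotect in 30% sucrose, and scan every sixth 40 µm section with DAPI.
7. Register to the Allen atlas with ABBA and count cell bodies blind in QuPath, excluding labeled axons.

Recombination is mosaic, so interpret empty regions cautiously.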